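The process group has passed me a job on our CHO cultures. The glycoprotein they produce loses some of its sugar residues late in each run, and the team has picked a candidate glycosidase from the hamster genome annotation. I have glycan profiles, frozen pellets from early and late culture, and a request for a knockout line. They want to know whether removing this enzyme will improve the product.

An annotation tells me that hamsters have this gene, but I need evidence that our cells express it. Otherwise I could spend months cloning a knockout that removes nothing. Even a reported CHO knockdown would leave me unsure, since percentage reductions hide the starting amount.

I will pull control samples from several unrelated CHO RNA-seq studies and express the gene as a share of the protein-coding total, multiplied by 1,000,000. If it sits consistently under about one part per million while modest genes such as Tbp register well, I will treat it as probably silent and put the editing on hold.

That cutoff is only a guide. CHO stocks differ, and late culture might induce the gene, so our pellets get the final say. I will run intron-spanning qPCR with positive, no-reverse-transcriptase and no-template controls, then compute 2^−(Ct target − Ct Tbp). Mid-thirties Cts, or a gap of five or more cycles behind Tbp, would worry me.

I will commission the knockout only if RNA and a validated antibody show convincing expression. Otherwise I will propose a candidate that our cells do express.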